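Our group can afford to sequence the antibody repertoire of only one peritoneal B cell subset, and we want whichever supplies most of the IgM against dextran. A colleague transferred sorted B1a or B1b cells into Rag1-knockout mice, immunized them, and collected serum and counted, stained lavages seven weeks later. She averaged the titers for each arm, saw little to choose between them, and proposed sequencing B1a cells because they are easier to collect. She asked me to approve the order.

Hold the order until you have counted B1a and B1b cells in each recipient and matched both counts to its anti-dextran IgM. Mice given B1a cells can accumulate B1b cells through CD5 loss or contaminant outgrowth, while mice given B1b cells tend to stay mostly B1b. Similar averages could therefore lead you to sequence the weaker responder.

Reopen the flow files and select CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells. Only then divide them by CD5, using a staining control and wild-type lavage. Multiply each subset's fraction of live cells by the live lavage count. Plot titer against each number, and examine Spearman correlations overall and within arms.

If the arms kept their sorted phenotypes, your reasoning stands. If titers follow B1b numbers in both arms, and do so better than they follow total B1 numbers, CD5-negative cells are the better candidate, although their ancestry remains unknown. Evidence for this drift is limited and laboratories disagree, so let your own lavages settle whether it happened before you spend the budget.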